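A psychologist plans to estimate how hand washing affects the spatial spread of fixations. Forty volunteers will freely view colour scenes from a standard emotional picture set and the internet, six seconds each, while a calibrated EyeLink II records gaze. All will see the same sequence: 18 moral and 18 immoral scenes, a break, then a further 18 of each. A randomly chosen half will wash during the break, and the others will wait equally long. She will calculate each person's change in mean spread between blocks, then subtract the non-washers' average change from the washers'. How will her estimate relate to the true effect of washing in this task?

I start with the picture, which draws the eyes according to its content, contrast and layout. The second block contains different pictures, so spread could change substantially without any washing. Fatigue and familiarity also enter here. All of this ends up in each person's change score.

Next, gaze becomes recorded coordinates. The EyeLink II is head-mounted, and a trip to the sink could shift the headband more than waiting does. A constant offset would move all fixations together and leave their spread untouched, so it would take a systematic change in gain or noise among washers to bias the result. With ordinary recalibration after the break, errors of roughly half a degree are small beside a spread of several degrees. Blinks and off-screen samples get dropped, but I see no reason for appreciably unequal losses.

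Then come the subtractions. The first removes each person's habitual spread. The second removes whatever the groups share, including the picture difference, since both saw exactly the same sequence. For the pictures to survive that step, the groups would have to respond to them differently. Randomisation makes any pre-existing difference of that kind a matter of chance, and a difference caused by washing is part of the effect she wants.

So I expect her estimate to be essentially unbiased for the effect of washing versus waiting on these scenes. With twenty people per group it may fall noticeably above or below the truth, but the picture sets will not push it systematically either way.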